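How much can an easy test reveal? Cardiologists who map the heart during slow pacing find normal voltage in some regions that falter at fast rates. Using only the slow map, they would dismiss those weak regions as artefacts.

Cell biologists who deplete the export protein SEC23A see little delay in cells carrying light cargo, probably because a related protein compensates. Heavily loaded cells show a clear defect. Both differences emerge under demand.

**Worked case**

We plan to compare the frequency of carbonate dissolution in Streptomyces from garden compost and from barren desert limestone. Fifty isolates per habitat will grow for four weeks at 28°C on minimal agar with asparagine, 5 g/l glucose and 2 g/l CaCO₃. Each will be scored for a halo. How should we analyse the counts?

Any analysis would inherit the use of one undemanding condition, which can leave real differences invisible. The sugared plate resembles the slow heartbeat or light cargo, in logic only. In cave Streptomyces, glucose aids clearing on dilute nutrient agar but suppresses it on minimal medium, for no known reason. Desert strains, also short of carbon, might be undercounted, erasing or reversing a difference between habitats.

That remains a suspicion, so build the check into the design. Spot every isolate on the same agar without added sugar as well. Within each habitat, compare the number clearing only without glucose against the number clearing only with it. Suppression should make the first larger. Then compare habitats on each medium separately, reporting the fraction positive on either as a lower bound.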